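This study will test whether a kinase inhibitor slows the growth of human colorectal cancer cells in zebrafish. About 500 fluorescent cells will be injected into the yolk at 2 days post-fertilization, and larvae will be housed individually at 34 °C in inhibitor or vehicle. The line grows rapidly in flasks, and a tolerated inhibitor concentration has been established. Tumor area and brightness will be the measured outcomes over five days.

The customary analysis compares the arms on the last day, but this cannot distinguish slower growth from faster disappearance. Yolk grafts may expand, hold steady, or shrink even when the same cells thrive elsewhere, and late loss in both arms could erase an earlier drug effect.

Because laboratories obtain conflicting results, we will first pilot untreated cells in the yolk and perivitelline space at the same temperature. The main experiment will use a site that supports growth.

Larvae will be imaged daily, with both age and time since injection recorded. Burden, B, will be projected area × mean intensity, summed over all deposits and checked for proportionality to injected cell number. We will plot 100 × B(t)/B(0).

If the pilot peaks, we will fix that day in advance and compare the arms on B(peak)/B(0) for net growth and B(final)/B(peak) for persistence. Otherwise, we will compare B(final)/B(0). A drop will prompt a separate test of dexamethasone against vehicle. Rescue would suggest host rejection without identifying the cells responsible.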